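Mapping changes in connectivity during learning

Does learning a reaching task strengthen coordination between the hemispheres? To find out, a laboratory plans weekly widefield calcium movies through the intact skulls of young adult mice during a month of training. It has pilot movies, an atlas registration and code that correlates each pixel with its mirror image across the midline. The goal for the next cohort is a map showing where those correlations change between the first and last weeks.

These movies are formed from light that has crossed bone and adhesive. Self-setting cyanoacrylate or methacrylate can lock in bubbles and develop drying marks. Each hidden pixel invalidates its partner's correlation too, so one-sided patches covering a tenth of the field cost about a fifth of the map.

The map therefore depends on surgery. Use the UV-cured optical adhesive NOA61, which allows correction before hardening. Once the head plate glue has dried for ten minutes, put a small central drop on clean, dry skull, add a coverslip and fill from its edges. Remove all bubbles under magnification, shield the eyes, and only then cure until solid. Skip EDTA, which offers no measurable gain in vessel visibility, and urea/detergent, whose later clouding could be confused with learning effects.

Support for this preparation is thin and differs among laboratories, so verify it at surgery and every week. Artifacts appear black in speckle maps of 1/K², where K is local standard deviation divided by mean intensity. Exclude those pixels and their mirror partners from all sessions being compared.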